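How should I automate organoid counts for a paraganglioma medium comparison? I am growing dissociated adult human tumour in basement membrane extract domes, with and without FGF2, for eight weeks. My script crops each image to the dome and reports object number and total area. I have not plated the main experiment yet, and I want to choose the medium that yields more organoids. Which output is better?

Neither is safe until you know that the crop contains the organoids. In the closely related adult pheochromocytoma, organoids can develop on the far side of the dome's edge from roughly the second week. Inside, a cellular web pulls together into a dense lump by about the fourth. If your cultures do likewise, object number will miss organoids and area will partly measure contraction. A medium that encourages cells to leave could then appear worse.

Acquire uncropped 4× tiles across the whole well and through the gel, at seeding and every week. Use the initial dome outline to label objects as inside or outside. Have the script exclude seeded aggregates, apply the same minimum size to both media, and flag dense lumps for review. Compare organoids per viable cell seeded, by location and day, with lumps listed separately.

Pipette feeds gently and check the removed liquid, or you may discard loose organoids between scans.

The pattern is thinly documented and may not extend to paraganglioma. Narrow the imaging area only if full scans of both conditions justify it.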